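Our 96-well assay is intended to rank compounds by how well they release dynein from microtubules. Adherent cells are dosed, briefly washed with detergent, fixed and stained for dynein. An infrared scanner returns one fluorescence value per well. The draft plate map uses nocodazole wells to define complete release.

Whole-well fluorescence includes the nuclei. Nocodazole can drive dynein onto the detergent-resistant nuclear envelope, so your supposed minimum may exceed vehicle.

1. Confirm microtubule loss with tubulin and MAP4, because dynein, dynactin, BICD2 and LIS1 may all rise.
2. Drop the "complete release" calibration, because each change represents gain elsewhere minus loss from microtubules.
3. Examine vehicle and treated wells microscopically, with and without extraction, since recruitment may vary by cell type.
4. Score nuclear rim and cytoplasmic fibres separately before ranking compounds, because the scanner adds them together.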